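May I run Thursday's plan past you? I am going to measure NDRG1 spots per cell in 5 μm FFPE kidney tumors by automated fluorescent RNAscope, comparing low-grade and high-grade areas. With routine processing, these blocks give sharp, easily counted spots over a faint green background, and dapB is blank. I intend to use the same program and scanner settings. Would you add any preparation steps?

I wouldn't. When tissue fluorescence obscures the spots, I add an alkaline peroxide photobleach and place it after AMP3, ahead of HRP and the dyes. Doing it before hybridization worsens staining, though that rests on informal observation.

Your spots already stand out and your negative control is empty, so there is nothing for a bleach to fix and no timing to choose. It would add handling and might cost some signal. Include your normal POLR2A and dapB slides, and go ahead on Thursday with the routine, unbleached program.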